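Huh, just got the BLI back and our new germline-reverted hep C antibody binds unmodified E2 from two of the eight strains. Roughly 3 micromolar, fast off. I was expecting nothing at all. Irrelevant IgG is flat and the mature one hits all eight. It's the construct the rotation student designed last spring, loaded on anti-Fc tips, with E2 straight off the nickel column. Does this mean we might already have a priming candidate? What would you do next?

Possibly. Some inferred precursors of VH1-69 hep C antibodies do bind particular natural E2 strains, so the result is believable. Before calling it a priming candidate, though, I'd check what was actually reverted and what's in the E2 prep.

Start with the student's sequence, since that takes an hour. Run both chains through IgBLAST and confirm that the plasmid matches the design. Many revertants restore the V genes but keep the mature HCDR3, which does much of the binding in these antibodies. If yours does, the result may say little about a naive B cell. Revert identifiable D and J mutations and check the V allele.

A mature residue left at an ambiguous D-J position may also flatter binding, though you'd have to test that for yours. Clonal relatives help reconstruct one patient's ancestor, but for priming you want what most people make. Search unexposed repertoires for the same junction with that position as a wildcard and take the commonest residue across donors and clonotypes, making a few versions if counts are sparse or close.

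Meanwhile, run the E2 over SEC and a nonreducing gel. Nickel eluates often contain disulfide-linked aggregates, which bind avidly to IgG-loaded tips and could distort both the affinity and the strain pattern. Neither of your controls excludes that. Repeat with fresh monomer from both positives and a couple of negatives, using twofold dilutions from about 30 micromolar if material allows, reference subtraction and a steady-state fit. Confirm the site with an epitope knockout or competition by mature Fab.

If monomer binds a properly reverted antibody, you have a real lead. Three micromolar can be enough to activate B cells when multimerized, although rare precursors usually need better affinity to compete. I'd put the better strain on a nanoparticle, test calcium flux in a precursor-expressing line, and try related precursors with different HCDR3s. Sorting naive donor cells against the knockout probe would then show whether it reaches a real repertoire.

If binding disappears after either check, those two strains are still sensible starting points for engineering, with the current antibody as a stepping stone. Align them against the other six either way, since a shared contact residue or missing glycan could suggest your first mutation.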